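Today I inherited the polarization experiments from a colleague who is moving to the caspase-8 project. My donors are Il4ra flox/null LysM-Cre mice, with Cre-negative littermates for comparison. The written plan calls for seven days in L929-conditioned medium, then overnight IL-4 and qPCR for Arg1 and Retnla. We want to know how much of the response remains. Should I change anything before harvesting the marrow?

This design would worry me for Casp8. There, one excision may kill early progenitors and leave undeleted cells to fill the dish, so I would try flox/flox LysM-Cre marrow in 100 ng/mL recombinant M-CSF, checking deletion because success varies between labs.

But my target is Il4ra, which progenitors do not need to survive or become macrophages. Losing it early should not favor escapers, and the null allele helps by leaving just one copy to excise. I will keep the cross and the L929 medium, and verify receptor loss as usual.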